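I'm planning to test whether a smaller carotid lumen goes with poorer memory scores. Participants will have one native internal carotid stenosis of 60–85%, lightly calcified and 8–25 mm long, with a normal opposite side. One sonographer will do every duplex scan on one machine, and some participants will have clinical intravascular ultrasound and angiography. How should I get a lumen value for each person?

Variation between operators needn't trouble you, since you have only one.

I would think instead about using a stand-in measure across cases that vary in another way. Whatever else raises the stand-in gets absorbed into your conclusion. In super-resolution microscopy, a scarce protein correlates weakly with a membrane marker, probably through noise, so greater abundance can pass for closer association.

Your stand-in would be jet velocity, and your other variable is length. Above roughly 7 mm, longer stenoses can produce higher velocities for the same area, an unexplained reversal of what resistance would suggest. You could end up blaming a small lumen for memory problems that actually track extensive plaque.

Record each lesion's total length, in diastole and in its longest view. In participants with reference areas, fit peak-systolic velocity against length divided by area. Reports conflict, so confirm in people left out of that fit that it outperforms velocity alone. If it does, use it to estimate rough areas for the rest, and keep length as a separate term in your memory analysis.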